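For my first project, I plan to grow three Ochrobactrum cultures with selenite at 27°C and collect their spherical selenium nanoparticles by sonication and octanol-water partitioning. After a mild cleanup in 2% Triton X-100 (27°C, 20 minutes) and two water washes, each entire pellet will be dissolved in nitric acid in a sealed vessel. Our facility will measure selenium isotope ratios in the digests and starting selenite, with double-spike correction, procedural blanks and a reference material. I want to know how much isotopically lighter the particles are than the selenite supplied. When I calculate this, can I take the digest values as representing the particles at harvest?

The digest will represent the harvested particles unless processing removes selenium of a different isotopic composition or carries in selenium from another pool. Large selenium isotope effects arise mainly during reduction of the oxyanions, whereas sonication, partitioning and washing are physical separations.

Triton may strip some of the organic coating, allowing the spheres to aggregate or perhaps change form, although findings on such detergent effects vary from lab to lab. That would matter for microscopy, but rearranging selenium within a pellet that is dissolved whole cannot change its bulk isotope ratio. Elemental selenium is also practically insoluble in water, and twenty minutes in a nonionic detergent at 27°C offers no plausible route to appreciable oxidation or isotope exchange.

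Some particles will be lost, but each takes its isotopes with it unfractionated. A bias would require substantial, selective loss of particles with a distinct history, and nothing described suggests more than a secondary effect. Leftover selenite could be heavy, but it is soluble and is diluted at the partitioning, detergent and both washing steps. Even with 5% liquid carryover, the last three alone would reduce it about eight thousandfold. Selenium adsorbed or bound in residual protein should be minor beside solid cores of the element.

Digestion is the step most capable of losing volatile selenium, but nitric acid oxidizes it to selenous acid, and the sealed vessel retains it. The double spike corrects instrumental bias and any fractionation after equilibration with the sample, while the blanks and reference material cover contamination and accuracy.

There is therefore little risk in taking the digests as the particles at harvest, and the work can proceed as planned. Subtracting each digest's delta value from that of the starting selenite gives how much lighter that culture's particles are, with the three cultures supplying the spread.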